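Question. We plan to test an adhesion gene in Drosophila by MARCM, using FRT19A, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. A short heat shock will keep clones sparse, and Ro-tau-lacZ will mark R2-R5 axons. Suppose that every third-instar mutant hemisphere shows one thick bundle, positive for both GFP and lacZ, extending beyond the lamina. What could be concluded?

Model answer. Calling the bundle mutant assumes that a suppressed system produces nothing. Suppression often leaves some activity, and a sensitive readout can make that remainder look like a full positive. A badly damaged biotin-synthesis enzyme, for instance, can still support bacterial growth when overproduced, because cells need so little biotin.

Here Gal80 does the suppressing and GFP is the readout. Any normal nerve that stayed green would suggest overshooting or excessive bundling where none existed.

No targeting defect can yet be concluded, because Bolwig's nerve fits this description. For unknown reasons, this larval optic nerve expresses GFP despite Tub-Gal80, even in clone-free animals. It normally passes the lamina, and Ro-tau-lacZ labels it too. Learn its route in unshocked larvae of the full genotype, exclude it from each stack, and count only axons traceable to green cell bodies in the disc. Then compare with identically scored wild-type clones, since a few normal R2-R5 axons near the nerve also enter the medulla.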